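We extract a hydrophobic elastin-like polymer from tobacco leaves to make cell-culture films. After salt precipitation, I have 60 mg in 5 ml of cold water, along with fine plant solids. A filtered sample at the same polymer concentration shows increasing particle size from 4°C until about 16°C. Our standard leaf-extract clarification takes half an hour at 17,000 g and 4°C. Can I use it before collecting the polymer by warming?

The onset of aggregation leaves most of an elastin-like polymer still recoverable in a cold supernatant. Yours reaches that onset at the clarification temperature, so centrifuging is workable, but extra minutes cost product. Your standard run could leave about 40 mg, compared with nearly 50 mg after a brief one. Those are tentative figures extrapolated from a single construct, and leaf solids may need longer to settle.

Test small volumes for 2, 5, 15 and 30 minutes, noting their temperatures at the end. Use gel densitometry to find the polymer in sediment and liquid, accounting for each fraction's dilution and volume. The expected recovery in milligrams is 60 × liquid polymer ÷ total polymer. Select the first time point that adequately removes plant contaminants.

Make this adjustment before considering urea, since a 4 M addition can put the transition out of reach of practical warming. Once the batch is clarified, allow it 30 minutes at room temperature, pellet it for 20 minutes at 25°C, and check the redissolved material's purity.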